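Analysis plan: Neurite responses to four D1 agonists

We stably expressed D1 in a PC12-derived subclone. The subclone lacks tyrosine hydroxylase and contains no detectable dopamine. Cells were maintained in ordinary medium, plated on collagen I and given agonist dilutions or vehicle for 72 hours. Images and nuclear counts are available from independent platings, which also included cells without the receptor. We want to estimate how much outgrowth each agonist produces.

The primary comparison will be agonist against ordinary vehicle wells.

That comparison becomes troublesome when a host makes the ligand for its introduced receptor. Typical PC12 cells release dopamine and, once given D1, appear to stimulate their own outgrowth. They need an antagonist during growth, followed by washout and reserpine during testing. This subclone has no dopamine to release, so those treatments have no purpose here and the existing plates can be analyzed as collected.

1. Exclude unfocused fields and damaged wells with treatment labels concealed.
2. Divide total neurite length by cell count in each well.
3. Subtract the mean of the vehicle wells on the same plate.
4. Average technical replicates, treating each independent plating as the experimental unit.
5. Plot response against concentration with confidence intervals, fitting a curve where the data define both plateaus.
6. Analyze cells without the receptor in the same way to identify effects that do not require D1.

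Raw vehicle values and cell counts will accompany the estimates so that readers can judge baseline growth and cell loss.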